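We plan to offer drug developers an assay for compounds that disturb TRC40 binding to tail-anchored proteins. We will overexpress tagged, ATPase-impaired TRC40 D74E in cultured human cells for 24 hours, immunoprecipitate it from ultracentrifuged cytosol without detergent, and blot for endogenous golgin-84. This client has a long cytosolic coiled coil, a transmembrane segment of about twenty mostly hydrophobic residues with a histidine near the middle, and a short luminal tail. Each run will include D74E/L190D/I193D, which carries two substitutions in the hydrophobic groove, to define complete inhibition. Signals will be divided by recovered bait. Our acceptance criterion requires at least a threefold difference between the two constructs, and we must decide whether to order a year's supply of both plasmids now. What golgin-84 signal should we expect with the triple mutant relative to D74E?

What would make the triple mutant a good zero? Two aspartates in the hydrophobic groove should weaken transmembrane segment binding, so the obvious prediction is a large loss. But the assay needs loss of this particular client's recovery, and nothing stated establishes that.

Could membranes or unequal expression maintain the signal? I doubt it, because ultracentrifugation removes most membranes and dividing by bait largely corrects for recovery.

Must weaker binding give threefold less signal? Suppose free bait is 1 µM and the substitutions weaken affinity a hundredfold, both assumptions. If the dissociation constant moves from 1 to 100 nM, the bound fraction goes from 1000/1001 to 1000/1100, barely changing. If it moves from 100 nM to 10 µM, the fraction goes from 1000/1100 to 1000/11000, falling tenfold. Plausible values give opposite verdicts, so I cannot settle this by calculation. Washing could widen the gap, whereas 24 hours of trapping and the absence of detergent favor retention.

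Does golgin-84 itself give me reason for doubt? Its histidine interrupts the hydrophobic segment and might let it tolerate a more polar groove, although one residue is weak evidence. Its long coiled coil could also provide contacts outside the groove, directly or through a partner. Neither is established, but your conditions would preserve both. Binding outside the groove would be especially damaging, since true groove inhibitors could then appear inactive.

What do I expect, then? I lean toward substantial retention, with the triple mutant giving more than a third of the D74E signal and possibly a similar amount, which would fail your criterion. My confidence is only modest.

Would I order now? No, I would first compare small lots in three independent transfections, blotting within the linear range. Include untagged cells to define background, and probe the same eluates for another client, such as syntaxin 5, to distinguish a golgin-84 problem from general failure of the control.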